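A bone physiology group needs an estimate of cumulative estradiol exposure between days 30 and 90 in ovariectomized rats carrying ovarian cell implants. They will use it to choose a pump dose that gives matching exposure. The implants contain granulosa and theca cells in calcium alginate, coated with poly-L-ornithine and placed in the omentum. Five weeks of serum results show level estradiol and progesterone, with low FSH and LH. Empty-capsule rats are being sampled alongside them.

Serum estradiol combines background with graft output. The graft's contribution is therefore E(t) = T(t) − C(t), the treated mean minus the empty-capsule mean. Exposure is the area under E.

The shortcut 60 × E(30) assumes constant output. Yet these capsules can lose estradiol output from about day 40-60 while progesterone, gonadotropin suppression and viability persist. None of those readings can stand in for E.

Define R = E(90)/E(30). If output holds until day d and then falls linearly, subtracting the missing triangle gives:

Area = E(30) × [60 − (1 − R)(90 − d)/2].

Neither R nor d can be borrowed, since results vary between laboratories for unknown reasons, and uncoated subcutaneous beads can hold for twelve weeks. So measure estradiol weekly through day 90 and sum the intervals:

Area = Σ (Eᵢ + Eᵢ₊₁)(tᵢ₊₁ − tᵢ)/2.

Choose the pump dose that raises serum estradiol by Area/60. If estradiol alone falls, the shortcut would overdose the pump group. Suspect the gel, possibly calcification, ahead of luteinization. Strontium gelling may prevent the loss, but evidence is thin, so test it beside calcium.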